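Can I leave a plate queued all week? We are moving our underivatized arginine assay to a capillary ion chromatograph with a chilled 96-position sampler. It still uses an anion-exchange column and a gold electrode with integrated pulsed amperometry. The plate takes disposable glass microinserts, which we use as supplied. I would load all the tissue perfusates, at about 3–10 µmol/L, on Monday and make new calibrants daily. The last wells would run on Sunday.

Test the inserts first. Arginine still elutes near the front on your system, where unwashed glass adds an overlapping peak. It may grow from about half a micromole per liter to two or three by Sunday, creating an upward trend that daily calibrants won't remove. Data on this are sparse, so compare freshly loaded water with water left in your inserts for a week. If that reads as b, true concentration C is overstated by roughly 100 × b/C percent. You need C above 20b for 5% accuracy. Polypropylene inserts throughout are the simplest fix.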